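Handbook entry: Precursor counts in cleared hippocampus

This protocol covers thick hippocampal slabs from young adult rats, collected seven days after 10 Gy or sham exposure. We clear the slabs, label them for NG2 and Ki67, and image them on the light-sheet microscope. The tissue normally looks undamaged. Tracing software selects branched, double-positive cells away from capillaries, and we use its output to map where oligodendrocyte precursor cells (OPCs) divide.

1. Add Iba1 and remove every Iba1+ cell from the OPC count. Dividing microglia can label for NG2 and remain branched in undamaged tissue, so they pass both software filters.
2. Confirm that each marker surrounds the Ki67+ nucleus, using confocal steps of about 0.5 µm, because neighboring cells' processes touch.
3. Score shams and irradiated slabs alike, calling only nonvascular NG2+/Iba1− cells presumptive OPCs. Expect roughly eight times as many dividing microglia at this dose and interval, so you cannot assume the error cancels between groups.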